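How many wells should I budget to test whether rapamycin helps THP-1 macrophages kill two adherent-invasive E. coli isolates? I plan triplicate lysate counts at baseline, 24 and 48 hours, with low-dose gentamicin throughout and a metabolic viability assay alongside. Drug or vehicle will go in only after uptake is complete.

An effect on phagocytosis is the usual objection, but you dose too late for that.

Before budgeting, notice that you are inferring a rate from the occupants of a compartment with an open door. Anything that changes departures changes the count. Suppressed T cells can actually outnumber controls in a lymph node, probably because they stay while the controls emigrate.

Your emigrants die in gentamicin and are scored as macrophage kills, even when bulk viability looks normal. Whether rapamycin alters exit needs testing. More exit would flatter it, and less could hide a benefit.

Keep triplicates, making 36 wells per independent experiment, but get two counts from each later well. Two hours before harvest, wash twice and switch to antibiotic-free medium, then plate the entire supernatant and the lysate. Compare the fraction released between treatments before claiming better killing. Also budget pilot wells for each isolate, to plate macrophage-free supernatant at intervals, as optical density can overlook the first divisions. If bacteria multiply within two hours, use a shorter window.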